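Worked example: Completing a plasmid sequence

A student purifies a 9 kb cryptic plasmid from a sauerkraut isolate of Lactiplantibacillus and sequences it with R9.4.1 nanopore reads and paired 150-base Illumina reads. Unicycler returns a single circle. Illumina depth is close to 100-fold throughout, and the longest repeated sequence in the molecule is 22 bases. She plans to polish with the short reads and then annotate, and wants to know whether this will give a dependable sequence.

The choice of polishing depends on whether short reads can reach every error. Whole bacterial chromosomes contain rRNA operons and insertion sequences in which short reads map ambiguously. With R9.4.1 data, such assemblies benefit from medaka followed by NextPolish, even though medaka temporarily adds many errors. The likely reason is that long reads repair the repeats.

In this plasmid, no repeat exceeds 22 bases. A 150-base read crosses any of them with ample unique sequence to fix its position, and every part of the circle is well covered. There are therefore no hidden sites for medaka to rescue, and the student's plan is appropriate.

She should run NextPolish on the Unicycler sequence with the Illumina reads, for which one round will probably suffice. She should then map the reads back and confirm high mapping quality, continuous coverage and no consistently supported mismatches or indels. Rotating the sequence and mapping again allows the same check across the circular join. Once these checks pass, the plasmid is ready to annotate.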